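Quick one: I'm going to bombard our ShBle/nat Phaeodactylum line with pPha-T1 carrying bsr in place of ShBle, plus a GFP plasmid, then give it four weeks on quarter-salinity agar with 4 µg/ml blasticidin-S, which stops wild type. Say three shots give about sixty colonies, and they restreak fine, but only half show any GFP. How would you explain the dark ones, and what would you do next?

I first ask what the plates actually select for, and that is only bsr. GFP is on a separate plasmid, so a cell can survive without receiving or keeping it. Co-coated plasmids often integrate together, but bombardment also breaks DNA and inserts it at random, leaving some cassettes truncated or poorly expressed. Half the colonies showing GFP is an ordinary outcome.

Could the dark ones instead be untransformed survivors? The dose was established on wild type, so I should consider whether the existing markers protect this line. ShBle binds bleomycin-family drugs, and Nat acetylates streptothricins such as nourseothricin, so neither is expected to inactivate blasticidin. Low salinity also favours the drug's activity. Escapes would have to account for about thirty colonies that grow again on fresh selection, which seems unlikely, assuming the restreaks were on blasticidin.

I also wonder whether some are dim rather than negative. Chlorophyll autofluorescence can obscure weak GFP, particularly through a long-pass filter. That could reclassify a few colonies, but with half visibly positive, the construct and detection evidently work.

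My reading is that the dark colonies are mostly real bsr transformants that lack an intact GFP cassette or express it too weakly to see. I would take several bright clones forward, streak them to single colonies, and confirm bsr and GFP by PCR, along with continued zeocin and nourseothricin resistance. If the explanation matters, I would test a handful of dark clones for bsr and the full GFP cassette, using the parent as a negative control. Having bsr alone means failed co-integration or truncation, while having both points to poor expression. With about thirty fluorescent candidates, I see no need to repeat the bombardment or change the dose.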